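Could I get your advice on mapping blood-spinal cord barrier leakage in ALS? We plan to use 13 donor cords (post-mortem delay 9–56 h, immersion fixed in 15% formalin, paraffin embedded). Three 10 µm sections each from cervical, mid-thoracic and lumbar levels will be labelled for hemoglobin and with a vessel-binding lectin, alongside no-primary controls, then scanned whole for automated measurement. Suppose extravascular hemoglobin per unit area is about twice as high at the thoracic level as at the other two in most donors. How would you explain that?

The most likely explanation is that the barrier was leakier in the thoracic cord during life, allowing more hemoglobin to accumulate in the tissue there.

With delays of 9–56 h, it is natural to wonder whether hemoglobin escaped after death. Some may have, and that could affect comparisons between donors. Your comparison, however, is within each cord, where all three levels share the same delay and fixation. General seepage would add background throughout, tending to shrink the ratio. To create a twofold peak, it would have to favour the thoracic level strongly and consistently across very different delays. Blood settling after death is a weak candidate for that, as pressure differences along a supine cord are small. The thoracic cord also has less vessel-rich grey matter to seep from, and is thin enough to fix at least as quickly as the enlargements. Post-mortem delay is therefore an unlikely explanation.

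Average the three sections per level and compare levels within donors, so that your sample size is 13. The lectin channel will also let you describe whether the deposits surround vessels in grey matter, white matter or both.

Biologically, the pattern suggests regional vascular vulnerability, perhaps related to the mid-thoracic cord's relatively sparse arterial supply. It would also suggest that leakage does not simply follow motor neuron loss, which is usually prominent in the cervical and lumbar enlargements. Calling the pattern specific to ALS would require non-ALS cords.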